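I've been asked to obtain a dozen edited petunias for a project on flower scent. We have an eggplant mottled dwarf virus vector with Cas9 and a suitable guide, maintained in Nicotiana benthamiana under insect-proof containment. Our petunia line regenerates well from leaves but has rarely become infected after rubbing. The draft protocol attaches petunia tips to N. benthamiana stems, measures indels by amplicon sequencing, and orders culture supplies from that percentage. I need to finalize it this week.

I can see why the draft puts petunia on top, since a growing tip imports phloem contents. But that reasoning misleads in tobacco, which can be edited about three times as much when it is the rootstock, probably because more tissue gets infected. That rests on little evidence, and I can't assume petunia behaves alike. I need both orientations, with several plants each.

I'll include petunia rootstocks with leaves and buds retained, topped with healthy N. benthamiana wedges. All grafts get seven days to heal before I inoculate the N. benthamiana partner. About a week after systemic infection reaches the petunia, I'll sequence young, symptomatic leaves, divide indel reads by total reads, and choose the arrangement that edits better.

The supply order also needs changing. In tobacco, the edited share of regenerants is only about half the leaf frequency, apparently because uninfected cells form shoots more readily. Borrowing that provisionally, leaves at 40% would mean 12 ÷ 0.20 = 60 regenerants. I'll allow for 80 and revise after genotyping the first batch.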